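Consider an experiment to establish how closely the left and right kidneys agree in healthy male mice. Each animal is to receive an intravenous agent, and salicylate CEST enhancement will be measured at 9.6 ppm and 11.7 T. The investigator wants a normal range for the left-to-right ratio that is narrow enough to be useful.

A ratio of two small enhancements is sensitive to noise, which makes the agent important. Sodium salicylate seems natural, but aspirin DL-lysine, although silent until deacetylated, roughly triples kidney contrast when each is given as 100 µL of 300 mM. Both peak at 30–40 minutes.

Image both kidneys at ±9.6 ppm, subtract each side's pre-injection asymmetry, and divide left enhancement by right over that window. Monitor for toxicity, because this high dose has not been shown to be well tolerated. Build the normal range with aspirin DL-lysine.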